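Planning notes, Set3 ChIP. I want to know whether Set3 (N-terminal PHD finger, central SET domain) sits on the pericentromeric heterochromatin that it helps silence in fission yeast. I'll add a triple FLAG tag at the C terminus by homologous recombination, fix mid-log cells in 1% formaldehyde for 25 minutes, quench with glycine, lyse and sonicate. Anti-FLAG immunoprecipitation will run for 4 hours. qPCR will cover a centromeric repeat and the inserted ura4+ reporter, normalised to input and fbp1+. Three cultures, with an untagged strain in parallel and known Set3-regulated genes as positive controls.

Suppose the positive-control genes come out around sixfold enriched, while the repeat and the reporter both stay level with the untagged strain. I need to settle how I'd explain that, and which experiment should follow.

Could the tag be keeping Set3 off heterochromatin? Triple FLAG is only about 3 kDa and sits away from both the PHD finger and the SET domain. Sixfold enrichment at known targets shows that the tagged protein is made, reaches chromatin and can be immunoprecipitated. The tag would have to abolish centromeric recruitment selectively while sparing those sites, which is unlikely enough that I'll take the pattern at face value.

Both heterochromatic amplicons match the untagged strain in an assay that demonstrably works. ChIP can't exclude a fleeting contact, but there is no detectable occupancy. Since Set3 binds genes elsewhere, the simplest explanation is that it promotes silencing indirectly, by maintaining expression of silencing factors.

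Next I'll compare wild type and set3Δ by RT-qPCR or RNA sequencing, looking at the Clr4 complex genes (clr4+, rik1+, raf1+ and raf2+), swi6+ and the RNAi genes. For any that fall, I'll test Set3 binding at the promoter by ChIP, then ask whether restoring their expression rescues silencing in set3Δ.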